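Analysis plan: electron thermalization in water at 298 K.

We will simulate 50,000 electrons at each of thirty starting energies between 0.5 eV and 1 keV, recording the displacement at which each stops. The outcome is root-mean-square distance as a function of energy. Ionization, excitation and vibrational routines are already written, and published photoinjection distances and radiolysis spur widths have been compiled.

The primary model will take elastic mean free paths and their companion differential cross sections from liquid-microjet and ab initio work. Amorphous-ice elastic values are excluded because, even when properly used as isotropic momentum-transfer values, they overestimate travel, chiefly below 20 eV. Rescaling them leaves other energies wrong.

1. We will compute σ_el = 1/(nλ_el), where n = 33.4 nm⁻³.
2. Polar angles will follow (dσ/dΩ)sin θ, with uniform azimuths.
3. We will verify that σ_el(1 − ⟨cos θ⟩) recovers the liquid momentum-transfer cross section.

Since published support is mixed, acceptance requires agreement in three regimes. These are photoinjection below 2.5 eV, the 7–8 nm radiolysis separation at 8–14 eV, and, approximately, continuous-slowing-down ranges above a few hundred eV. Gaussian spur widths will first be multiplied by √3.

Sensitivity runs will vary the low-energy elastic and vibrational extrapolations and switch transient anion capture on and off. Agreement reached through tuning will count only as consistency. Trajectory segments below 0.1–0.2 eV will be flagged because classical transport is doubtful there.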